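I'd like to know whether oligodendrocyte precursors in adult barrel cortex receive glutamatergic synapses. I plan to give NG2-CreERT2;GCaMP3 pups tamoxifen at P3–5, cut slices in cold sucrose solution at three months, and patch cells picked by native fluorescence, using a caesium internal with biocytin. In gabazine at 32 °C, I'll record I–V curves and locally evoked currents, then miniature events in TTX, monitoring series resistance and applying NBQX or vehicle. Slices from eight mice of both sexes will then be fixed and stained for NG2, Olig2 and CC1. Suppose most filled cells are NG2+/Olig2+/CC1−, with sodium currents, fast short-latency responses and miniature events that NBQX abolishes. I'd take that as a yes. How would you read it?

The first thing to settle is what you would have patched. Tamoxifen at P3–5 permanently labels precursors and their descendants, so by three months the labelled lineage will include mature oligodendrocytes, and NG2-expressing pericytes can be labelled too. That would matter if fluorescence were your evidence of identity, but you identify the filled cells afterwards. Olig2 argues against pericytes and neurons, NG2 without CC1 argues against mature oligodendrocytes, and sodium currents fit precursors.

Resting GCaMP3 is dim, so picking visible cells might favour those with raised calcium, and neonatal labelling may sample only part of the adult population. Either could distort an estimate of how many precursors are innervated. Neither is likely to create fast synaptic currents, and you are asking whether such input exists.

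The currents could in principle reflect glutamate spillover, a stimulus artefact or signals from coupled neighbours. Spillover should give slower responses and would poorly explain fast miniature events in TTX, which point to single vesicles released close to the recorded membrane. An artefact would neither disappear in NBQX nor occur without stimulation, and these precursors have little electrical coupling to other cells. Gabazine removes GABA-A currents, while the vehicle recordings and series resistance monitoring separate true block from rundown. Incomplete voltage control in thin processes would tend to shrink and slow events, making synapses harder to detect.

I would read it as a yes too, and go ahead as planned. With those currents recorded in the cells that stain as precursors, the risk of mistaken identity or a nonsynaptic source is small. I would be quite confident that at least some oligodendrocyte precursors in adult barrel cortex receive functional glutamatergic synapses, acting through AMPA or kainate receptors.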